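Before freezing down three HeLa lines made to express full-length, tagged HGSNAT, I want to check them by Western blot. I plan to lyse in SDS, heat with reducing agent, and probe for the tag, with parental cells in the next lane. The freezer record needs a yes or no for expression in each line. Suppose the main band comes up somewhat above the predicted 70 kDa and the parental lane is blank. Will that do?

I should go ahead with the heated lysates and count that band as a yes. Harsh preparation of this multipass protein does give mainly a band about 25% above its 62 kDa glycosylated monomer, probably an aggregate. If I were naming glycoforms, I'd compare it with a cold, unheated dodecyl maltoside membrane extract. But the record only asks about expression, and any specific band missing from the parental cells answers that, whatever form it represents. I'll run the ordinary blot and freeze the positive lines.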